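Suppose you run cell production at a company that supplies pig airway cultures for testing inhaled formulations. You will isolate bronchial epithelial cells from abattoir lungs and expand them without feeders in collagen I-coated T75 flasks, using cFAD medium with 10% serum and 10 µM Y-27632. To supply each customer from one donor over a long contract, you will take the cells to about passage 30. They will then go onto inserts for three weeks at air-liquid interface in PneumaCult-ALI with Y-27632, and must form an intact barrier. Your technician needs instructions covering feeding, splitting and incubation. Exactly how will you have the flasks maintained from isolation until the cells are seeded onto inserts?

Thirty passages means roughly 80 to 100 doublings, and the product is judged on whether the cells can still seal an epithelium afterwards. Y-27632 should keep basal cells dividing, but rapid growth can coexist with declining ability to differentiate. Healthy-looking flasks therefore say little about the eventual barrier.

Serum could favour fibroblasts, although they detach before epithelial cells and can be discarded during ordinary trypsinisation. Abattoir contamination is mainly an early problem, covered by antimicrobials during establishment. Prolonged confluence encourages squamous differentiation, which regular splitting prevents. None of these calls for redesigning the process.

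The incubator atmosphere deserves more thought. A standard incubator supplies about 18 to 19% oxygen, which seems natural for airway cells and would be fine for a short expansion. Here, however, basal cells will divide for months without overlying epithelium or feeders. Accumulated oxidative damage could select cells that proliferate but seal poorly, and ROCK inhibition cannot be assumed to prevent that. Low oxygen does suppress ciliation, but that objection applies chiefly during differentiation, and the inserts can be incubated in ordinary air.

Maintain flasks humidified at 37 °C, 5% CO2 and 2% oxygen from isolation until insert seeding. Feed 15 mL cFAD with 10 µM Y-27632 every two days, including antibiotics and amphotericin through passage two. At 70 to 80% confluence, trypsinise, discard early-detaching fibroblasts, and split 1:8 onto fresh collagen I. Incubate inserts at atmospheric oxygen. I am moderately confident that low oxygen helps; barrier loss by passage 30 remains a risk.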